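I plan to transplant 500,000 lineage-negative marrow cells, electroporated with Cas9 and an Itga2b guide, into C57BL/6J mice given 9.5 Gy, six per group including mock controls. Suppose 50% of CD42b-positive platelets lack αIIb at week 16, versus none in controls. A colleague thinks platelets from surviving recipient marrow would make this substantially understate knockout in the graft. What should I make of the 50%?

My starting point is that surviving recipient marrow would make αIIb-positive platelets, so my colleague has the direction right. For the size, I divide the observed knockout fraction by the donor share of platelets. With 95% donor platelets, 50% becomes 53%, and with 90% it becomes 56%. For the true figure to be 70%, nearly 30% of platelets would have to come from the host.

Is that likely? A dose of 9.5 Gy is myeloablative in C57BL/6J mice, and 500,000 lineage-negative cells is a generous graft, even allowing for stem cells lost to electroporation and Cas9 cutting. Mouse platelets last about five days, so the original ones are long gone by week 16. Radioresistant host T cells can persist, but they make no platelets. I would roughly expect at least 90% donor platelets unless engraftment was unusually poor.

I also wonder whether handling could create false negatives. EDTA can disrupt the αIIbβ3 complex and weaken binding of some antibodies, while warm storage or activation can cause CD42b shedding. But identically handled mock controls show no αIIb-negative platelets, which argues strongly against a staining artefact. CD42b expression does not depend on αIIb, and αIIb loss mainly impairs aggregation while leaving platelet production largely intact, so the gate should represent both populations fairly. Prompt staining of well-anticoagulated blood will keep normal platelets from being selectively lost in clumps.

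I would take the 50% at close to face value: about half of the graft's platelet output lacks αIIb, with host contribution probably lowering the figure by only a few percentage points. This measures functional knockout, which generally requires both alleles to be disrupted, so the fraction of edited alleles may be higher. Residual recipient marrow gives me no reason to change the plan.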